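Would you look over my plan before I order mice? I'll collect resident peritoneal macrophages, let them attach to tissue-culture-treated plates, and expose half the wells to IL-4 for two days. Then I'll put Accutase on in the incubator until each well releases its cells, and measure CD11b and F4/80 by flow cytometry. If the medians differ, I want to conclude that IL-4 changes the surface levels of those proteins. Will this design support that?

Fix the digestion time and add a parallel EDTA harvest for both groups before drawing that conclusion. As written, the design cannot separate an IL-4 effect from a harvest effect, especially if one group holds on longer and so receives more digestion.

The known problem is in mouse GM-CSF bone marrow macrophages on treated dishes. A warmer, longer Accutase incubation shifts their CD11b somewhat, whereas 10 minutes at room temperature matches EDTA reasonably well. Their F4/80 still differs moderately between those last two harvests. Neither the shift nor the fix can be assumed for stimulated peritoneal cells, so build the check into a pilot.

First, divide each cell preparation among control and IL-4 wells, with replicate wells for two harvests in each condition.

Second, try Accutase for 10 minutes entirely at room temperature on one set, and gently scrape off whatever stays attached. Use the same timing in both conditions, however the wells look.

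Third, put the other set in EDTA on ice for 15 minutes and scrape it.

Fourth, record yield and viability for all four combinations. Poor recovery in one could mean that you are comparing different selections of cells.

Fifth, stain everything together with your intended clones and a viability dye. Use matched live-cell gates, and compare the two harvests within each condition, one marker at a time. A gap beyond replicate variation tells you that the readout depends on harvesting. It won't tell you which number is right, since cold EDTA and hard scraping also stress cells.

Finally, calculate the IL-4 minus control difference separately for each harvest. If its direction and rough size agree, you have good support for your claim. If they disagree, report that marker's response as harvest-dependent. Order enough mice for both harvests, and make the claim for the markers that pass.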